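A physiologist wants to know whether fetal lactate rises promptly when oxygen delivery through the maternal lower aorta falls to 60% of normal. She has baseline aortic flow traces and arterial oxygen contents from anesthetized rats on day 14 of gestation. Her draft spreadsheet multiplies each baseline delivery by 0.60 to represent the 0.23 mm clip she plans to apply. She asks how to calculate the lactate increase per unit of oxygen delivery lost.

Flow through a clipped aorta depends steeply on the gap, and 0.23 mm initially passes only about 15% of baseline in such rats.

To see why, treat the clip resistance C and downstream resistance R as lying in series. At fixed driving pressure and R, the remaining flow fraction is f = R / (R + C). Narrowing the opening raises C sharply, driving f toward zero. Oxygen delivery equals flow times arterial oxygen content, so at constant content it also scales by f. Her multiplier would therefore overstate remaining delivery roughly fourfold.

Reaching f = 0.60 requires a wider gap, starting near 0.43 mm. That estimate is lightly supported, so f must be measured. In steadily anesthetized pilot dams, she should place a transit-time probe on the infrarenal aorta beyond the clip site, average ten minutes before and five minutes after clipping, and take f = after / before. She should widen slightly if f is low and narrow slightly if it is high.

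Using each experimental dam's measured f, the requested ratio is lactate increase over sham / [baseline delivery × (1 − f)].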